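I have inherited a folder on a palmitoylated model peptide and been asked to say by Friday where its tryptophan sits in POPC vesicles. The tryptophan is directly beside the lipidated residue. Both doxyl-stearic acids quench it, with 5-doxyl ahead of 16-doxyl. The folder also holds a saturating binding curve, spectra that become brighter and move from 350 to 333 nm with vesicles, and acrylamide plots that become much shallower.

A doxyl label quenches tryptophans that it comes close to, so comparing probes reports depth as long as the encounters happen near their nominal positions. That can fail for a residue dangling from a flexible linker, which 16-doxyl can probably reach by curling up to the interface. The warning sign is quenching by 16-doxyl with none by 5-doxyl.

Do I have that here? No, both probes work on this residue, and it sits right against the anchor, where I would expect it to be pulled in. Binding, the blue shift and protection from acrylamide all tell the same story. I can do the ordinary analysis with what is in the folder.

I'll begin with the raw intensities, removing the vesicle background and accounting for the volume added and any light absorbed by the probes. Then I'll put both titrations on the same scale of probe in the membrane per lipid. I want to get that right above all, since my answer depends on comparing two slopes.

Next I'll divide the probe-free intensity I₀ by the intensity I at each probe level [Q] and fit I₀/I = 1 + Ksv[Q]. I'll look at the residuals and stay within the linear range. That gives me a quenching constant and an error estimate for each probe.

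Provided 5-doxyl still wins by more than the error, I'll place the tryptophan near its nominal depth, in the upper acyl chains just beneath the headgroups. The weaker 16-doxyl response fits that position. Should the slopes turn out too close to separate, I'll just say that the residue is inserted and within reach of both labels.

My sketch will show the palmitoyl chain aligned with the lipid tails and the ring tucked in near its top. Two mobile probes justify only an approximate region, so that is what I'll send on Friday, along with the fits.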